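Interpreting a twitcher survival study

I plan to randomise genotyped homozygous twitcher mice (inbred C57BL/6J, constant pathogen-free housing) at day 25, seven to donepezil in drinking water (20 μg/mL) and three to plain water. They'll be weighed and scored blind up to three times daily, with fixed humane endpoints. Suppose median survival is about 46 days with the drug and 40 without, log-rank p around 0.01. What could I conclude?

If this result later proved wrong, the obvious suspect would be three controls that happened to die early. However, inbred twitcher mice in constant housing decline on a tight schedule, typically reaching endpoint at around 40 days with a spread of a few days. The controls are therefore where they should be, and a six-day shift is large against that spread. Under randomisation, the chance that the three controls would be the first three of ten to die with no drug effect is 1 in 120, or about 0.017 two-sided. The log-rank p value is approximate at this size, but chance remains an unlikely explanation.

A step that blinding cannot check is delivery by bottle, which ties treatment to the cage. Easier access to food or water in one cage could prolong the lives of weakening mice. With identical husbandry, though, an accidental difference worth six days is improbable. Intake will also fall as paralysis advances, making the late dose uncertain, but that would tend to shrink a benefit.

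The other unseen step lies between the endpoint and the disease. A cholinesterase inhibitor could support movement or feeding, and so postpone a humane endpoint without preserving myelin. That is plausible, but it would still be a real drug effect and limits only the claim about mechanism.

The reasonable conclusion is that donepezil at 20 μg/mL from day 25 modestly prolongs survival to humane endpoint in these mice, by about six days or 15%. The size of the gain is imprecise, so individual survival times, cage allocation and an exact permutation p value should accompany it. Claims of myelin protection, reduced inflammation or lower psychosine would need tissue measurements at matched ages.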